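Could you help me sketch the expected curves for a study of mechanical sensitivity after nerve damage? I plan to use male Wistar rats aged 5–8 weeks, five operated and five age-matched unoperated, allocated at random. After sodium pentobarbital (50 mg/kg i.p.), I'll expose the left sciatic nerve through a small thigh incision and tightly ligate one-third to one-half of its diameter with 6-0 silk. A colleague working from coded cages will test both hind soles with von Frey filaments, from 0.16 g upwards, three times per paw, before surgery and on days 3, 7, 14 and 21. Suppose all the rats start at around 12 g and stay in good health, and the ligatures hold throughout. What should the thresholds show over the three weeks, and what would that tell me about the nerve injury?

I start with what a filament measures, which is the force needed to provoke withdrawal. Partial ligation leaves many fibres supplying the sole intact, while degeneration of their neighbours and spinal sensitisation amplify their input, so that force should fall.

Could the operation give the same signal? Unoperated controls don't separate ligation from incision and dissection, so I picture the same surgery without the ligature. The wound is small and well away from the sole, and I'd expect little change, or a modest dip that resolves in about a week. To explain a large fall at day 21, it would have to keep sensitising the paw after healing, which is unlikely in healthy rats. Could weakness hide the signal instead? Partial ligation can alter paw posture, but it generally leaves withdrawal intact.

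As rough estimates, I'd draw the ligated paw falling from 12 g to 3–6 g on day 3, reaching 1–4 g by day 7, and staying there through days 14 and 21. Both control paws should remain near 12 g, perhaps rising with growth, and the operated rats' right paws should stay near baseline or dip slightly. I'd read that as persistent, mainly one-sided mechanical allodynia, most likely caused by the nerve injury, though it doesn't measure how many fibres were damaged. Day 3 may include some wound effect, and I'd need sham-operated rats to measure that share.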